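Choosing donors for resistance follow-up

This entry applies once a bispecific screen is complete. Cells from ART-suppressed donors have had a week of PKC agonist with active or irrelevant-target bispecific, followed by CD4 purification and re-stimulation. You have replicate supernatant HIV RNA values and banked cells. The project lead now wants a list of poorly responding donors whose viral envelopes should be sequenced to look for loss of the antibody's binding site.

1. Hold the list until you know what the agonist does in each donor. It can lower re-stimulated RNA by itself, which may make susceptible virus look resistant even against a matched control.
2. Rerun every donor with replicated vehicle (V), agonist-only (A), agonist-plus-control (C) and agonist-plus-active (T) arms. Maintain antiretrovirals, match bispecific concentrations and re-stimulate equal viable CD4 numbers so that the arms are comparable.
3. Flag donors whose A/V shows a drop beyond replicate variation. Fix the rule before opening the new T values so that they cannot steer it.
4. Confirm that C/A is near one, since departures suggest target-independent CD3 effects. Check that C is high enough for a further fall to be quantified.
5. Calculate 100 × (1 − T/C) from medians, with a rank test, to assess the bispecific's contribution.
6. List unflagged non-responders as resistance candidates. List flagged non-responders as inconclusive, because their assay may have been unable to show an effect.
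7. Keep both groups in the report and eligible for sequencing. Support for this grouping is limited, and a flag does not rule out resistance.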